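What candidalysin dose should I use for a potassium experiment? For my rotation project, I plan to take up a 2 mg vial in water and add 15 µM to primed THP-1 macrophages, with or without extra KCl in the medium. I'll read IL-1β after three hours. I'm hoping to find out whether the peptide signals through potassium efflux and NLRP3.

Use about 1 µM, and dissolve that vial in 604 µL of neat DMSO instead, giving 1 mM. Treat serum-free, with 1% DMSO in treatments and controls. Water leaves microparticles and costs you roughly tenfold in cytotoxicity. Blocking potassium efflux or NLRP3 reduces IL-1β from water-prepared peptide, but not from 1 µM DMSO-prepared peptide, so solvent could determine your conclusion. Experience differs across labs, so check your batch for particles at 200× and add MCC950 wells. Claim this pathway for dissolved peptide only if the blockers reduce a particle-free response.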